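# Equal m1A methylation does not guarantee equal signals in reverse transcription

When N1-methyladenosine (m1A) is measured from reverse transcription stops and mismatches in sequencing reads, the signal depends on the site as well as on its occupancy, the fraction of molecules methylated there. In yeast 25S rRNA copied with SuperScript III, positions 645 and 2142 are equally methylated, yet the signal roughly matches occupancy at 645 and is much weaker at 2142. Reading a signal ratio between sites as an occupancy ratio therefore risks reporting a difference that does not exist.

It is tempting to trust the comparison when the sites have similar neighbouring bases, but unequal detection appears to occur even then. The likely reason is that the enzyme bypasses m1A and inserts the correct T more often at some sites, so methylated molecules read as unmodified. Unequal recovery of stopped cDNAs is also possible. Either way, a weak site could be lightly methylated or heavily methylated and poorly detected. Deeper sequencing cannot separate these cases.

Signal does track occupancy in a simpler setting. Within one short synthetic sequence, stops and mismatches rise roughly linearly with the methylated fraction, so a standard curve supports semi-quantitative estimates for that template. Whether such a curve transfers to native RNA isn't established, even with a matching sequence. Nor is it established how common unequal detection is across other sites, RNAs and enzymes, or whether detection at one native site stays constant across samples.

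If your conclusion depends on a difference between two sites, compare their signal ratio with their occupancy ratio from liquid chromatography–mass spectrometry (LC-MS), using the same RNA preparations and an isotope-labelled standard. Digestion to nucleosides erases position, so each sample must contain only one m1A site; purified 25S rRNA from single methyltransferase knockouts works because each of its two sites has its own enzyme. Disagreement between the ratios beyond measurement error shows unequal detection.

By default, at a confirmed m1A site, start by treating the share of arriving reads that either stop or mismatch as a plausible lower bound on occupancy. Report a weaker site as having a weaker signal, and do not conclude that it is less methylated without an independent measurement, even when the flanking sequences look alike.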